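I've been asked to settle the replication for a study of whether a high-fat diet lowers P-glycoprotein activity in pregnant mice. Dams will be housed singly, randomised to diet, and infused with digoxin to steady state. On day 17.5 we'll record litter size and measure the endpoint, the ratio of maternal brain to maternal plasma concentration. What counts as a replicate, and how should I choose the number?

Sample size depends on the signal, and ours comes from one probe at one barrier. If a probe can travel around a pump, the signal shrinks and the study ends up underpowered. Digoxin in pregnant mice brings that to mind: it probably evades placental P-glycoprotein through gap junctions between the two syncytial layers. A fetal endpoint would call for bulky, lipophilic paclitaxel, with binding measured.

But our drug is going into the mother's brain, and crosses no placenta to get there. Losing the pump raises that ratio about fortyfold, so digoxin has ample range.

I'll keep it, count each dam as one replicate, and calculate group size from the between-dam variance of log ratios and the smallest change we care about.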